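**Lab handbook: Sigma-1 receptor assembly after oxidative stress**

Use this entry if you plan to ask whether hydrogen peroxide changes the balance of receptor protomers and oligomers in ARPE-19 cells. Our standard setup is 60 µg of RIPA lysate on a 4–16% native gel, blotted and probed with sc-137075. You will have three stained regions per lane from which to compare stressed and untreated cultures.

1. **Grow receptor knockout cells alongside your samples.** This is the control that matters most. Our setup produces a top region that passes for a large complex but is about as dark without the receptor. The antibody's single SDS-PAGE band gives no warning of it.

2. **Give control dishes of both genotypes vehicle or 2 µM BD-1047 for three hours.** The antagonist moves receptor from the lower, protomer region to the middle, oligomer region, which helps you place your boxes.

3. **Run controls and peroxide samples unheated, at equal loads, on one native gel.** The knockout comparison needs matching conditions.

4. **Image without saturation.** Clipped signal can hide a difference between genotypes.

5. **Box only regions that are missing from the knockout.** Expect these to be the middle and lower ones. Adding the persistent top region would overestimate oligomers. If the knockout is unavailable, use the two regions identified in step 2 and record the assignment as tentative.

6. **Divide middle by middle plus lower within each lane.** This gives the oligomer share of extracted receptor. Compare that value between peroxide-treated and untreated cultures.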